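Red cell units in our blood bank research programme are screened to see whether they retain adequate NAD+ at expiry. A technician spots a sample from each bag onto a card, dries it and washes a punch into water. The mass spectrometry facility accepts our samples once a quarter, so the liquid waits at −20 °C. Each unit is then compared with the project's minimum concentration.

1. Stop enzyme activity before the wait. Include labelled internal standard in the elution water, then immediately combine one part eluate with two parts acetonitrile. Without this 67% solvent, frozen eluates can reach about 1.5 to 2.7 times their original NAD+, probably through enzymatic formation, and a poor unit could pass.
2. Choose guanidinium-coated paper as a second safeguard against that gain. Refrigerate it and punch it early, because NAD+ moves downward on cards, by about a fifth per month even when they are coated and cold.
3. Withhold a pass from any unvalidated water eluate in the backlog, however high it reads. The excess is unpredictable, and adding acetonitrile afterwards leaves it in place. Use reserve spots with validated storage, or sample other expiring units.
4. Qualify paper storage and liquid storage independently, with several bags, low ones included, for the longest expected wait. Accept 85–115% for 100 × stored / initial concentration. This guidance rests on scant whole blood evidence, and packed cells may differ.
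5. Verify borderline decisions against immediate extraction from the same bag, which exposes errors across the whole procedure.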